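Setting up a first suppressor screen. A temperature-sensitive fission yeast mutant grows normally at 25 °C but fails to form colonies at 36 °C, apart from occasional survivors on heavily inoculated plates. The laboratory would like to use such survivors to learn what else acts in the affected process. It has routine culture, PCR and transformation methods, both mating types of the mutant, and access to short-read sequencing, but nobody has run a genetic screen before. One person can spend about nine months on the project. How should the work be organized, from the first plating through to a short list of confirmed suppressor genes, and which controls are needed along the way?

Select independent spontaneous suppressors, sort them genetically, then sequence and rebuild them.

- In months 1 and 2, grow 30 single-colony cultures at 25 °C and plate about 10 million cells each on YES at 36 °C, adjusting after a pilot. Restreak and freeze one survivor per culture to avoid siblings. Use UV only if survivors are scarce.
- In months 3 and 4, sequence the original gene to exclude intragenic revertants. Backcross to the unsuppressed mutant, looking for 2:2 segregation, or half of random spores growing.
- In months 5 and 6, sequence the parents and pooled suppressed progeny from about 15 isolates, prioritizing genes hit repeatedly.
- In months 7 to 9, confirm candidates by rebuilding the exact changes in the original mutant, and test each alone in wild type. Even apparent nulls may behave differently from a deletion, so don't drop a gene just because deleting it fails to suppress.

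Include wild type and the parent at both temperatures throughout.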